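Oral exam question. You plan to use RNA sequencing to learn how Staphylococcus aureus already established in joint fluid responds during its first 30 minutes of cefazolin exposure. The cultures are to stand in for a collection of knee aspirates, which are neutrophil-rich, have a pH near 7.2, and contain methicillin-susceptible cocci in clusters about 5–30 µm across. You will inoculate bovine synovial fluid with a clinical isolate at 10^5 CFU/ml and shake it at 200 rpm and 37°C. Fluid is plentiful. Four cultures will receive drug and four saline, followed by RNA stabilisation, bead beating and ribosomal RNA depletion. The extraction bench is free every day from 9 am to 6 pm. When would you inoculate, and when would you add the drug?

The aspirates contain clusters of 5–30 µm at a pH near 7.2, so that is the state I need when the drug arrives. The word established tempts me to inoculate the evening before, which would also provide abundant RNA.

But synovial fluid clumps staphylococci quickly through fibrinogen and other polymers, and shaking keeps bringing the clumps together. By morning I would expect dense cultures with aggregates far larger than those in the patients, possibly millimetres across, with depleted oxygen and nutrients inside, although labs report mixed results on how quickly the clumps grow and how large they get.

That matters because sequencing reports the relative abundance of transcripts averaged over every cell I break open. Cefazolin provokes a response mainly in cells that are building wall. Starved interiors would dilute that signal, while differences in clump size between flasks would add stress signatures of their own. I could mistake an overgrown culture for a tolerant infection.

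Other contributions worry me less. Thirty minutes of growth and the disturbance of dosing are shared by the saline controls. Bovine RNA should be scarce in clarified fluid and can be separated during mapping. The missing neutrophils limit what the model represents, but longer incubation would not supply them.

The real cost of a young culture is yield. Allowing for a lag and doublings of roughly an hour, five hours should give one to a few million cells per millilitre, already in small clusters and adjusted to the fluid. Since fluid is plentiful, 100 ml per flask should provide enough RNA without ageing the culture.

I would inoculate at 9 am, add cefazolin or saline at 2 pm the same day, and stabilise at 2.30 pm, leaving the afternoon for extraction. Beforehand, I would use one pilot flask at that volume to check cluster size by microscopy and RNA yield at five hours. I am fairly confident that same-day growth is the better match, though less sure of the exact hour for this isolate.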